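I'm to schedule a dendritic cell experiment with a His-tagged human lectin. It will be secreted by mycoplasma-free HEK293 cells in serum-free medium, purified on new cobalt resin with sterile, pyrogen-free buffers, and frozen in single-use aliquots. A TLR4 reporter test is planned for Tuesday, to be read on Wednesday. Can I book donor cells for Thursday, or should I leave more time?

Damage from repeated thawing is the obvious worry, but each aliquot will be used once.

What makes me pause is approving a protein through one receptor before giving it to cells with many. A test misses activity that fails its extra condition, as when yeast correctly repair a nutritional gene yet, for unknown reasons, don't grow on the plate that scores repair. Protein from "endotoxin-free" E. coli can likewise pass a TLR4 test while carrying stimulants, probably lipoproteins. That material needs polymyxin B resin and a check on CD14-rich monocytic reporters.

But those stimulants come from the bacterial host, and I won't have one. The cells are human and mycoplasma-free, and the column will never have met a lysate. I'll keep Tuesday's routine test and book the donor cells for Thursday.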